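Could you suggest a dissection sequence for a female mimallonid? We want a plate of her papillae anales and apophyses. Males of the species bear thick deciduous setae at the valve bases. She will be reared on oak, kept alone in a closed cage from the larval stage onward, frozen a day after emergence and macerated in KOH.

With such males, I first ask whether handling could remove something weakly held before it is seen, creating a false absence. Yeast researchers can miss RNA–DNA hybrids at freshly induced genes, probably because extraction destroys them. In mimallonids, extension can push most of the apparently male-derived setae out of a female's pouches, which is why a wild-caught female should be photographed retracted and her pouch contents kept.

But losing a male's setae requires having received them, and yours will never meet a male. Use the ordinary sequence. Rinse the macerated abdomen, brush off the scales and extend the segments while soft. Then stain lightly, photograph dorsally and ventrally, and store in glycerol.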